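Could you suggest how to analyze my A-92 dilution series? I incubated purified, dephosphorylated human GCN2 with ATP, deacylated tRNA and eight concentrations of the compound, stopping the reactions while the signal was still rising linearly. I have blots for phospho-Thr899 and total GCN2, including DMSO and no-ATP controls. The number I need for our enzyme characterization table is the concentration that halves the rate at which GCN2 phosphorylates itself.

Use your Thr899 blots. That band can mislead when choosing a dose for cells, where A-92 may block eIF2α phosphorylation while autophosphorylation persists. Labs differ on this, so check phospho-eIF2α if you move into cultures. Here, self-phosphorylation of purified enzyme is exactly what you want to measure.

Subtract the no-ATP background, divide phospho-Thr899 by total GCN2, and express each value relative to DMSO. Fit an inhibition curve against log concentration, read off the concentration giving 50% activity, and repeat independently. Report it as an autophosphorylation IC50, stating the ATP concentration.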